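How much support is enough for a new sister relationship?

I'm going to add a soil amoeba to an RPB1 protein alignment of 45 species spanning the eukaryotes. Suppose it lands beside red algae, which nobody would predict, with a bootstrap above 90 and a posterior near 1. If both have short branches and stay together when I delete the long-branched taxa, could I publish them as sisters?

Not on that evidence alone. Deep RPB1 trees can unite some of their slowest sequences with excellent support, and deleting long branches can leave the group intact. You could be publishing similar rates as kinship. Why these groups form hasn't been settled.

Your best investment is other genes. Find some in which the amoeba and red algae aren't especially slow, and see whether they pair again. Look for shared derived indels or intron positions too. Markers inside RPB1 can't rule out lateral transfer, and finding no markers is only weak evidence against the pairing.

To see whether the pairing follows rate, keep the shortest-branched sequence per lineage and count each sequence's unique substitutions at otherwise invariant columns. Include the amoeba and the red alga in separate runs, as relatives conceal each other's changes, and call close counts ties. If both are among the slowest, distrust the support, although the pairing could still be true.

Whatever the counts, publish them as sisters only with outside corroboration. Without it, say that RPB1 leaves the amoeba's position unresolved.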